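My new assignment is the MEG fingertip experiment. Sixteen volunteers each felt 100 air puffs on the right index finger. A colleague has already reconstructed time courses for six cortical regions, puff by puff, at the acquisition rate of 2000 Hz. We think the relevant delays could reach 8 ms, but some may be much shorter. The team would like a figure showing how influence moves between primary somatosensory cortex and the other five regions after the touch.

I need directed coupling that changes over time, so I'll use a General Linear Kalman Filter. What matters most is how the repetitions enter it. One model per volunteer, spanning all puffs, is tempting. Yet magnetic recordings need just as many lags as electrical ones at this rate, and such a model, at standard adaptation settings, can invent links and miss the leading region. I will build one model per puff and average afterward, tolerating some delay in the peaks.

1. I keep 2000 Hz to preserve short interactions. Reaching back 8 ms takes 16 lags, and I'll go a touch higher if the selection criteria are split.

2. I begin with 0.03 for both the noise covariance constant and the coefficient drift constant, within the suggested 0.02 to 0.05.

3. I filter each epoch and turn its lag matrices A_r(t) into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000).

4. I compute |A_kj|² / Σ_m |A_km|², the squared partial directed coherence from region j to region k. Only now do I average over puffs and the frequencies of interest.

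5. I judge the outcome by physiology, since accurate prediction of the signals can coexist with a false network. Primary somatosensory cortex should dominate early. I'll take its total outflow at its peak minus that of its nearest rival, bootstrap over volunteers, and require the whole 95% interval to be positive. I'll also inspect its latency and compare its expected targets with equidistant control locations, which my colleague will need to extract.

6. I rerun everything with neighboring orders and constants, because this guidance has a slim basis in rodent EEG and simulations.

If the team later needs sharper timing and can pin down the delays, I can try an all-puff model on antialiased 500 Hz data, with four lags and the same constants. Staying at full rate with constants around 0.001 is less tested and would forfeit the quicker tracking.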